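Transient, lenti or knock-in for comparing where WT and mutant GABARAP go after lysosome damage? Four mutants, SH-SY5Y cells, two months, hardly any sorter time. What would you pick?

I'd pick lenti with puromycin selected pools, which needs no sorting and fits two months. SH-SY5Y cells transfect unevenly and clone slowly, so four knock-ins would be a stretch.

1. In weeks one to three, clone and package WT and the mutants with an N-terminal tag, since the C-terminus is cleaved. Use a modest promoter such as PGK, and add G116A as a nonlipidatable control if it isn't among your four.

2. In weeks four and five, transduce at an MOI around 0.3 and select, typically with 1 to 2 µg/mL puromycin. Run the kill curve while cloning, check expression by western, and freeze early stocks.

3. In weeks six to eight, pilot 0.5 to 1 mM LLOMe for 15, 30 and 60 minutes, then run three independent experiments. Stain for LAMP1 and galectin-3, and compare cells of similar reporter brightness.

Transients are useful for a quick construct check or as a fallback if packaging stalls, but lipid reagents can themselves damage endolysosomes, so nucleofect and wait 48 hours. Save knock-in for confirming the most interesting mutant later.

Endogenous GABARAP can compete with your reporters. If the differences are subtle, knock it down with an siRNA against the 3′ UTR, which spares constructs containing only the coding sequence.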